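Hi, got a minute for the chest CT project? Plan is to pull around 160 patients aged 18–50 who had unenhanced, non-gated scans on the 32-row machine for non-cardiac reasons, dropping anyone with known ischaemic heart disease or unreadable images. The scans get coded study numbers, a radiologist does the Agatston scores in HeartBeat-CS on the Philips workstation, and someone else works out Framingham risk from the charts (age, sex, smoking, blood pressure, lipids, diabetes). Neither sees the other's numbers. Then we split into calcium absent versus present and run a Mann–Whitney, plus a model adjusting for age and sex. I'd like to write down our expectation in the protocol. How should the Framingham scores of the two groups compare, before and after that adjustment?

Think of what a coronary calcium deposit goes through. It builds over years under the influence of age, smoking, pressure, lipids and diabetes, and a short non-cardiac illness will not change it. During your scan, though, it moves with every heartbeat, so without gating a tiny deposit can blur below the 130 HU threshold. Some low scorers will be called absent, but non-gated scans generally agree well with gated ones on presence, so this should only soften the contrast.

The radiologist's judgement could also drift. To create a false difference, that drift would have to track Framingham risk, which is unlikely with coded scans and a fixed threshold. Shuffling the reading order takes care of it.

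I would write that Framingham scores will be higher in the calcium-present group, with overlapping distributions, and that the difference will shrink but remain positive after adjustment for age and sex. Those two drive both calcium and the score, while smoking, blood pressure, lipids and diabetes account for what remains. At these ages, perhaps only 20–40 of your patients will have calcium, as a rough estimate, so the Mann–Whitney will probably detect the crude difference, while the adjusted one may miss significance.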